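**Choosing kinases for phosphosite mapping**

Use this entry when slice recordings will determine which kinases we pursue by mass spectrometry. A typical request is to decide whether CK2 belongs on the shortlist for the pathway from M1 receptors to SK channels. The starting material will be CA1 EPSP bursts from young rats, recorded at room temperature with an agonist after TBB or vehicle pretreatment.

1. **Do not shortlist CK2 from a missing EPSP response alone.** TBB slows decay even under SK blockade, and an apparently ineffective agonist can still cut somatic SK current roughly in half.
2. **Compare raw baseline decay with vehicle at similar voltage and EPSP size.** Outcomes differ from lab to lab, and normalized traces cannot show whether ours have shifted.
3. **Record SK tails directly, because the shortlist concerns those channels.** Use gramicidin perforated patch with 1 μM TTX and 10 μM XE-991, stepping from −50 to +10 mV for 100 ms and back.
4. **Measure baseline, agonist and then 100 nM apamin.** Subtracting the final tail isolates SK current. Divide the corrected agonist value by the corrected baseline.
5. **Handle synaptic requests separately, because this current reports on the soma.** If baseline decay is clearly unchanged, confirm the EPSP block with an unrelated inhibitor. Otherwise, suppress CK2 differently and repeat step 2.
6. **Compare current ratios with confidence intervals.** Blocking a necessary kinase should preserve the current, so shortlist CK2 for somatic signaling when inhibition moves the ratio toward 1.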